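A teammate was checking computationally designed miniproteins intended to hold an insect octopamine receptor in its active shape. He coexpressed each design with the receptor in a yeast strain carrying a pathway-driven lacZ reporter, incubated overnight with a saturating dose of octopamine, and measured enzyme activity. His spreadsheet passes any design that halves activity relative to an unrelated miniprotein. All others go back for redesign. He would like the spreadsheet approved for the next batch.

The pass rule assumes that a design bound in the G protein pocket must reduce output. Over a night of coexpression, however, a stabilizer may also increase how much receptor reaches the surface. Imagine six times as much surface receptor, each retaining half its signaling. Multiplying the two predicts threefold higher output below reporter saturation, and this spreadsheet would reject that working design.

Replace the rule with two categories. Titrate octopamine, subtract background, and divide each design's output by the control's at both zero and maximal dose. Keep reproducible decreases as inhibitor candidates. Keep increases of roughly twofold or more as enhancer candidates, provided basal activity is unchanged and the result survives retransformation. Adjust that threshold to control variability, and use known binders, if available, to learn which category to prioritize.

Both categories need an unrelated-receptor control and an agonist-affinity shift before they count as active-state binders.

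The precedent for enhancement is narrow, involving related nanobodies and one mutant human receptor, and its mechanism is unproven. Test it here by checking whether surface receptor gains track reporter gains.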